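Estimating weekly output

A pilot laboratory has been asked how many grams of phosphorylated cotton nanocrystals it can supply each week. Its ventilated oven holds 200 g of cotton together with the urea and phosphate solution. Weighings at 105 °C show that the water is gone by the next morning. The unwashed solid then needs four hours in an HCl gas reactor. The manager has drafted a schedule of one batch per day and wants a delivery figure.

The delivery figure depends on curing time, which is much longer than drying time. At 105 °C, urea is below its melting point and decomposes slowly, so more than half probably remains after one night. Material in that state may look perfectly white, yet HCl gas blackens it almost at once at room temperature. The damage is permanent, and a daily schedule would produce waste.

To find the real cycle, follow one full load by plotting its mass as a fraction of initial dry solids. Expect a linear decline for about a day and a half, followed by roughly another day of slower loss from labile products. The cure ends when the curve is nearly horizontal, just above 1 − (urea mass / initial dry solids). These times rest on a single formulation, and loading matters, so confirm the endpoint by gassing a small sample.

Weekly output equals batches per week multiplied by cotton per batch and fractional yield. Allowing 72 hours per load gives two batches. At a provisional yield of about 70%, the laboratory can plan on roughly 280 g.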